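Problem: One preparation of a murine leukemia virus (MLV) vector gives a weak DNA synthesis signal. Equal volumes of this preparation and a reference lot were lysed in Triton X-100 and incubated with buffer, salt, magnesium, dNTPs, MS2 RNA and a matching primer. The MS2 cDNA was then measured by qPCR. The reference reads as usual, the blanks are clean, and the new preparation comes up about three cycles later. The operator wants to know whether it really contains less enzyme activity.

This signal arises when detergent frees reverse transcriptase from the particles and the enzyme copies the RNA you supplied. Within the linear range, more active enzyme gives more cDNA and an earlier Cq.

A weak signal can be the fault of the mix when melittin-permeabilized MLV has to copy its own genome inside the core. That reaction can be poor even with dNTPs and the core stabilizer IP6, unless millimolar ribonucleotides, such as 6.7 mM ATP, are present. Here, however, the particles were lysed and the template is MS2 RNA. Released enzyme working on an added template needs neither ribonucleotides nor IP6, so leave the mix as it is.

1. Run serial dilutions of both preparations in replicate.
2. Check that the dilution-corrected values agree, to exclude inhibition by the sample.
3. Read the activities from a reverse transcriptase standard curve.

With PCR efficiency near 100%, three cycles correspond to roughly eightfold. If the gap persists across dilutions, report that the new preparation has less activity per volume.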